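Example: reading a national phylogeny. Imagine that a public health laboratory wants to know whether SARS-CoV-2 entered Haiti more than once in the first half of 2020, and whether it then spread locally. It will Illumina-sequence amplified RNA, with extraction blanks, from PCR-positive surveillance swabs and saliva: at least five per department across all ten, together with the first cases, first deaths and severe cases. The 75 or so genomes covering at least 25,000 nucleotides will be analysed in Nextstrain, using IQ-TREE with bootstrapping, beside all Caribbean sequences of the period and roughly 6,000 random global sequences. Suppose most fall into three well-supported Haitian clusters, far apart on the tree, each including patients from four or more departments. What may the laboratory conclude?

I start by asking what a single introduction would look like. Its descendants should sit together on the global tree. Three supported clusters far apart, with foreign sequences between them, would require one imported virus to have independently acquired the defining mutations of other lineages, which is implausible over a few months.

Could the clusters just reflect heavy sampling of one outbreak? The first cases, deaths and severe cases might well come disproportionately from Port-au-Prince. But that would have to account for nearly all of a cluster's members to make its spread illusory. Here sampling covers all ten departments, and each cluster includes patients from at least four. Uneven sampling could distort the clusters' relative sizes, but it cannot readily produce that geographical range.

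I also wonder about missing foreign relatives. The virus had little diversity in early 2020, and 6,000 global genomes are only a sample, so an apparently Haitian cluster could conceal several arrivals from an undersampled source, such as the Dominican Republic. That would raise the number of introductions. To erase local transmission, however, nearly every clustered patient would need to have been infected abroad, with travellers to different departments repeatedly carrying the same three narrow groups of viruses. With most of about 75 genomes clustered, and all available Caribbean sequences included, I find that unlikely.

Finally, amplicon carryover could create false similarity, but it would have to dominate many near-complete genomes while sparing the blanks. Provided those are clean, I would set it aside.

I would conclude that SARS-CoV-2 entered Haiti more than once, most likely at least three times, and then spread locally across departments. Three is a minimum estimate, and genomes outside the clusters may represent further arrivals. The tree alone does not establish exact source countries, routes between departments or each lineage's share of national infections.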